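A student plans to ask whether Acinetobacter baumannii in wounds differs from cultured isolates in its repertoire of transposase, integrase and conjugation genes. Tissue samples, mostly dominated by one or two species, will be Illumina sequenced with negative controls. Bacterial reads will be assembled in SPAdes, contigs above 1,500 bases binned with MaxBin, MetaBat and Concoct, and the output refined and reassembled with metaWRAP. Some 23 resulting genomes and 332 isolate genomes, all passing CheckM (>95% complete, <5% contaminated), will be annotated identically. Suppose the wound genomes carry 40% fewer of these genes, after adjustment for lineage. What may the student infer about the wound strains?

Let's imagine the student reports that wound strains have shed mobile genes, and this proves wrong despite clean controls. Where could we have lost them? Negative controls detect contamination, while CheckM counts conserved single-copy genes. A genome could lose every plasmid and still score 99% complete.

That takes us back to assembly and binning. Repeated transposases break short-read assemblies into small contigs, many of which fall below our 1,500-base cutoff. The binners then group contigs by composition and coverage, and plasmids and acquired islands often differ from the chromosome in both. Short-read isolate assemblies also collapse repeats, but they keep contigs that binning discards.

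Could this reach 40%? Easily, because these are the genes that binning recovers worst, and losing half would be unsurprising. Having few species helps assembly, but it does not make a plasmid resemble its host. Reassembly mostly improves what was already captured, and lineage adjustment cannot separate source from method.

So we cannot infer that wound strains carry fewer of these genes, and the deficit is most likely largely technical. We should put isolate reads, mixed to mimic the wound samples, through the same pipeline and measure the loss. We should also search the unbinned wound reads and, ideally, sequence isolates from those same wounds.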